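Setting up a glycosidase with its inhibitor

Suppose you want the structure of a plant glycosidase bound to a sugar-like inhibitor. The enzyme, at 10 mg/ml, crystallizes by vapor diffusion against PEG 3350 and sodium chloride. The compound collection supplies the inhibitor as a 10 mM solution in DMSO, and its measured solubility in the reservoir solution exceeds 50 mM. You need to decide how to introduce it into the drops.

Use the stock as supplied. DMSO stocks cause trouble when a hydrophobic compound depends on the solvent to stay dissolved. Dilution into PEG and salt then precipitates it, sometimes preventing crystal growth, and a surfactant-based stock is worth trying. This inhibitor, however, dissolves in the reservoir solution at more than fifty times the starting dose.

Combine 1 µl of enzyme with 1 µl of reservoir and add 0.2 µl of stock, giving about 0.9 mM inhibitor. Include a drop with plain DMSO, equilibrate normally, and verify binding with an omit map.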